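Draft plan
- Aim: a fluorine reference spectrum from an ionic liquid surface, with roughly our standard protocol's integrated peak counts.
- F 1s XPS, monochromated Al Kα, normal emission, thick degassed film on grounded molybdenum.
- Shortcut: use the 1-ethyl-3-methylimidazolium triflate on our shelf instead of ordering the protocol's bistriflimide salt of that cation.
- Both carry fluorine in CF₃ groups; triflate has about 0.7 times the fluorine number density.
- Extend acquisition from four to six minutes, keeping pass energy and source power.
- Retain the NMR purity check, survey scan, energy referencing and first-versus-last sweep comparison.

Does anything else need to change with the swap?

Six minutes instead of four gives 1.5 times the acquisition, and 1.5 multiplied by 0.7 is 1.05. With source power, pass energy and geometry fixed, the expected integrated F 1s counts are therefore within about 5% of the standard. The photoionization cross-section is the same, and CF₃ fluorine has nearly the same binding energy in both anions, so analyser transmission is effectively unchanged. Electron attenuation should also be similar in two liquids of such similar density and composition.

Bulk number density could mislead if the signal came mainly from the outermost groups, since CF₃ tends to point towards the vacuum. Here, though, the photoelectrons leave with about 800 eV, and normal emission samples roughly 7 to 9 nm, or around ten ion layers. The oriented outer layer supplies a minority of the signal, and both salts show that orientation to some degree. The difference between them should be a modest correction, acceptable for a target of roughly equal counts. The longer scan collects more background, but fluorine remains a major constituent with a strong peak.

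The triflate is also liquid at room temperature, has negligible vapour pressure and conducts about as well as the bistriflimide, so the tiny photocurrent should drain readily to the molybdenum. It takes up more water, but the film is degassed and measured under vacuum. Contamination from shelf storage is covered by NMR for the bulk and the survey for the surface. X-ray exposure rises by half, which is still a small dose over six minutes with a monochromated source, and the existing comparison of first and last sweeps would reveal appreciable damage or drift. Energy referencing handles any steady offset.

Nothing else needs to change. Use the triflate with the six-minute acquisition as drafted.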